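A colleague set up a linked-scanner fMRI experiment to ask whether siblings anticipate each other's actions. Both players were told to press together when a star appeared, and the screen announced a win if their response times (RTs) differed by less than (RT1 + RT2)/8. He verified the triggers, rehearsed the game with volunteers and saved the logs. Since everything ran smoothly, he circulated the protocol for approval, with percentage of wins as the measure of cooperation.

The protocol needs one substantial revision, because its wins do not require cooperation. Two people reacting as fast as they can tend to finish within a few tens of milliseconds of each other, while this rule allows 75 ms at RTs of 0.3 s. Siblings can discover that without anyone mentioning speed.

He should make the tolerance shrink smoothly for fast presses. With RT in seconds from star onset, each value under 1.6 s becomes A = (exp(RT) − 1)/2.5, while longer values give A = RT. The screen should announce a win only if |RT1 − RT2| < (A1 + A2)/8. Transforming the left side as well would remove the penalty.

The briefing should ask siblings to press simultaneously, invite them to think about their pace beforehand, and warn that fast responses make the game harder. It should reveal neither the formula nor its breakpoint. A 5 s planning screen and a 6 s deadline would permit deliberate timing, with penalties for jumping the cue or failing to press.

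Racing will still win sometimes. The remedy also rests on limited piloting, and labs have had mixed results, so he should compare pairs told to race with pairs told to coordinate. If racers keep up, he should tighten the fast margins while preserving a nearly continuous curve.

His report should show raw gaps and RT distributions for each run, since performance changes over time and slow presses enjoy wide margins. Actual siblings should outscore pairings of people who never played together. Subtracting the coherence of those pairings will reduce shared task effects. As the longer trials alter the task frequency, the coherence band should come from the spectrum averaged over every condition. Higher coherence is not an established benefit.

If he intends an exact replication, he should instead retain the original rule and report how often pairs raced.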